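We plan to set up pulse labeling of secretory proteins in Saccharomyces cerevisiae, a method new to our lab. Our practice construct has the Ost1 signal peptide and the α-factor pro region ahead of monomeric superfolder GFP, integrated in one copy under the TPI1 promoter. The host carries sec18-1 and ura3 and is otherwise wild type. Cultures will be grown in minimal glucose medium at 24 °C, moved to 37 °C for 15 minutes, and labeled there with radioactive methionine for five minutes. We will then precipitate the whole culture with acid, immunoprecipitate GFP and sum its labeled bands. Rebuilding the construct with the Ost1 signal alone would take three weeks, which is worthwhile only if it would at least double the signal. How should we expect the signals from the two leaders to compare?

My first thought is that the pro region should matter, because it promotes ER export through Erv29 and can change how much GFP is secreted, although its effect on yield differs between labs. But this experiment counts protein made in five minutes, wherever it ends up. Precipitating the whole culture recovers both cells and medium, and sec18-1 blocks vesicle fusion within minutes at 37 °C, so after the preincubation labeled GFP should reach neither the Golgi nor the vacuole. Differences in export and vacuolar loss therefore drop out.

Could synthesis differ? The promoter, copy number and start of the coding sequence would be the same, so I expect similar transcription and initiation. Both constructs use the Ost1 signal for cotranslational entry into the ER. The extra coding sequence might alter mRNA stability, but I see no reason for a twofold effect.

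Could the label favor one protein? Signal depends on methionine content, and the α-factor pro region has no methionine, so both carry the same number after signal cleavage. The host makes its own methionine, and any dilution of the label applies to both, as does the uracil requirement.

The temperature shift and trafficking block do more than hold the protein in place, since they stress the ER and can alter translation. Yet both strains would get the same 15 + 5 = 20 minutes of that treatment. The retained pro fusion might be more prone to ER-associated degradation, but labeled molecules are on average only about 5 / 2 = 2.5 minutes old when the acid arrives. Losing half of them that quickly, from one construct alone, seems unlikely.

That leaves recovery. The pro region has three N-glycosylation sites, so its fusion will run higher and may split into several bands, but summing them takes care of that. Acid precipitation and resolubilization should erase folding differences, and the antibody recognizes the same GFP in each case.

I expect about the same summed signal from the two leaders, and I'm quite confident that removing the pro region would not double it. I would keep the present construct and skip the rebuild.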